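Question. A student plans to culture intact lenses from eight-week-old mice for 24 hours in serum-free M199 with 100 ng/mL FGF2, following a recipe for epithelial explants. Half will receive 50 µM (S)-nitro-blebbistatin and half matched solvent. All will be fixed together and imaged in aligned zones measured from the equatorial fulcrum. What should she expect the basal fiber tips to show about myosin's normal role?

Model answer. Tip shape varies naturally with position, but aligning the zones takes care of that. The weakness is that a concentration chosen to transform one preparation is being used to preserve another. A signal strong enough to drive change can move the controls away from normal, so that the experiment describes an altered tissue.

In whole lenses, even 5–25 ng/mL FGF2 oversuppresses protrusions and tightens tip packing. By extrapolation, her controls will probably have compressed tips and few posterior lamellipodia, which could hide a drug effect. Separately, this inhibitor happens to make fibers look abnormal at 50 µM, so she could mistake toxicity for a requirement for myosin.

She should lower both doses. Intact lenses need about 1 ng/mL FGF2, a hundredth of the explant dose, and nitro-blebbistatin should start at 40 µM. Because these values come from mainly qualitative imaging, she should check vehicle lenses against freshly fixed ones and find the drug's toxic concentration in her medium. Working below it, she should look in optical sections for shorter fibers and apically displaced nuclei as signs that inhibition worked.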